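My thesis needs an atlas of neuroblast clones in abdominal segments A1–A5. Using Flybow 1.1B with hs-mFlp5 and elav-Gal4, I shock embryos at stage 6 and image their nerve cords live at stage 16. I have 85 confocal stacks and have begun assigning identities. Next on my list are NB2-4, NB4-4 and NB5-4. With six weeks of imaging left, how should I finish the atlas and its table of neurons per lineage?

Most people would simply collect more stage 6 embryos, reasoning that an early switch in the neuroectoderm should pass into any neuroblast. However, recombination apparently occurs in neuroblasts that have already delaminated, and often already divided. Your next three targets all delaminate late, so that approach could consume six weeks and supply very few.

1. Sort your existing stacks by lineage. Keep them as your source of early lineages, which a later shock would label less fully.
2. Devote most new plates to a separate late cohort. Let flies lay for an hour at 25°C, wait until stage 11, roughly 6–7 hours after laying, and shock once.
3. Fill gaps among early lineages with other plates shocked at stages 5–8, roughly 2.5–3.5 hours after laying.
4. Immerse the sealed agar plates at 37°C for an initial 28 minutes, shortening this if clones overlap.
5. Suppress continued recombination by keeping late plates at 14.5°C for 20 hours, then give them 2 hours at 25°C to build fluorescence. For early plates, use 16–18 hours cold and 5.5 hours warm.
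6. Continue live imaging at stages 16–17, placing each cluster within the GFP-labeled cortex and neuropil. Match its position and axons to DiI reference drawings.
7. Update a lineage-by-cohort chart weekly. Respond to persistent gaps by moving the shock closer to the relevant delamination time.

Head your table "labeled cells per clone" and add a column for missing cells. First-born neurons are frequently excluded, so an otherwise convincing NB1-1 should be accepted without aCC and pCC. True totals would require DiI labeling of individual neuroectodermal cells.

Allow for blanks in the atlas, particularly NB5-5. Neither window is proven optimal, and the mechanism is inferred, so let your chart guide the final weeks.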